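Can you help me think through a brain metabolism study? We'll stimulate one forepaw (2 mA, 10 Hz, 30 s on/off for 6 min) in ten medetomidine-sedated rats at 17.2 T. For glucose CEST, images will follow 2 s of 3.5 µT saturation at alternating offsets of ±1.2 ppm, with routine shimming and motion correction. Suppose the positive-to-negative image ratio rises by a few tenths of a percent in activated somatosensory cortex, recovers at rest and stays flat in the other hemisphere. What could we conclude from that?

A higher ratio means relatively less saturation at +1.2 ppm, as expected if activation draws down glucose. For that reading to be wrong despite your controls, something else would have to be both local and stimulus-locked.

Protein amides and macromolecular transfer are candidates, but weak ones. Amides lie near +3.5 ppm, about 1,700 Hz from your irradiation, and protein content won't cycle every 30 seconds. The macromolecular background is large but nearly symmetric across ±1.2 ppm, so modest changes mostly divide out.

Blood oxygenation is the closer competitor. Its relaxation effect also largely cancels, although a local water frequency shift would not. Roughly, you'd need a coherent shift of one to a few hertz to explain the whole response. That is possible beside large veins but less likely across cortical tissue, and you can check it in the image phase.

You could reasonably conclude that stimulation produces a local, reversible fall in hydroxyl-weighted CEST, consistent with tissue glucose falling as consumption outpaces supply. The ratio alone doesn't give a glucose concentration or consumption rate, since other exchanging metabolites and small pH changes can contribute to its amplitude.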